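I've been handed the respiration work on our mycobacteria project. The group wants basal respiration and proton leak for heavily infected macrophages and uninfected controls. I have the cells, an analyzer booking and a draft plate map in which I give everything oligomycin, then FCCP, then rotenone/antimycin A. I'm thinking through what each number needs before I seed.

Both numbers depend on my last reading representing background. With heavy infection, though, that reading can climb above baseline after FCCP, so my map could produce negative respiration and leak. Even positive answers might be too low.

I'll add six matched wells per condition that get oligomycin, vehicle and rotenone/antimycin A. Their lowest final-phase readings, averaged, will be that condition's background. I'll take it off the last baseline for basal respiration and off the oligomycin minimum for leak. Since the evidence is thin, I'll also check whether skipping FCCP really lowers my endpoint.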